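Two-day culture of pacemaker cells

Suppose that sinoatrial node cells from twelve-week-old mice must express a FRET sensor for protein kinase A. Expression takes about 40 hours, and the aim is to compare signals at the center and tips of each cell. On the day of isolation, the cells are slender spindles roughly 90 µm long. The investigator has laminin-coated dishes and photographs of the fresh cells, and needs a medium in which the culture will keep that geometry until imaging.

Supplement the medium with 20 µM (S)-nitro-blebbistatin, which maintains both cell length and the proportion of spindles. The customary contraction suppressant, 10 mM butanedione monoxime (BDM), lets cells shorten and round up by 40 hours, much as plain medium does. A few still look fresh, so selected photographs conceal the decline. Ordinary blebbistatin at about 6.5 µM maintains length, but sacrifices some spindles, and its autofluorescence interferes with FRET.

Plate on laminin with the drug and 10% serum. After four hours at 37°C, change to serum-free medium containing drug and vector. Wash out the drug before measuring responses.

The evidence is limited and laboratories report mixed results, so verify the choice locally. Divide about three isolations among the supplements and plain medium, and photograph random, wide fields at 0 and 40 hours. Calculate spindle percentage as 100 × elongated cells / all cells, rounded ones included. Record cells per field to reveal detachment. Also report midline length, stating whether rounded cells were measured. Length alone can mislead, because spindles may stay long while becoming scarce.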